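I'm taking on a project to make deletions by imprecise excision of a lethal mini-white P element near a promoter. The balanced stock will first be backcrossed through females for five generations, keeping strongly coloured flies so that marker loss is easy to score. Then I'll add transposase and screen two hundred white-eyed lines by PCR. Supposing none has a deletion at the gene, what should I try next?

Before screening more, I should notice that every step tracks the element by a signal that carries no address. If such a signal has a second source, enriching for intensity can keep that source and shed the intended one. Everything downstream then works nicely, at the wrong place.

Here, an unlisted darker insertion could recombine away from mine during the backcross. Its excisions would still give white eyes, but my gene would stay intact, and I'd wrongly decide that the locus resists deletion. Deletions can simply be rare, so this is only a possibility. Still, jeb[k05644] splits in just this way, into an orange line with the allele and a red line without it. Both are homozygous lethal, so lethality wouldn't reassure me.

My next experiment would be PCR across the transposon–gene junction in the line I gave transposase to, beside the original stock, with transposon-internal and genomic controls. An internal product alone would mean I'd been mobilising something else, and must restart from the original.

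Better still, I'll build this into the first backcross. Each shade, judged at the same age and sex, gets its own line, however pale, and its founders get genotyped after breeding. Only a line that gives one pigmented shade and retests junction-positive will meet transposase.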